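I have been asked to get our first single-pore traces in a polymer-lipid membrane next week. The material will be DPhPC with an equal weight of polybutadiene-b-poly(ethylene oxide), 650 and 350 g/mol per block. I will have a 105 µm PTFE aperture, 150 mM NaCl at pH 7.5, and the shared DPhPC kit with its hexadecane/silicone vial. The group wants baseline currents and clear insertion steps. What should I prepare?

I should make up 4% v/v hexadecane in pentane and use it as my only pretreatment. The shared vial is fine for DPhPC, but it makes this blend leak, and I could waste the week blaming the polymer.

I'll fit a fresh film and clean the chamber. Silicone traces may not matter, but avoiding them costs little, and other people's good lipid seals don't prove there are none. Then I'll apply one drop, leave it two minutes, and fold the bilayer from 5 mg/mL blend in pentane. Before adding protein, I want under 10 pA at 100 mV and a capacitance showing that I haven't just plugged the hole with oil.

Can I count on this? Yes, as a method: it gives recording-quality seals under the conditions I have, though individual membranes can still fail. I can't say whether it succeeds by removing silicone or by supplying more hexadecane, and I don't need to. If mine leak, I'll clean again, replace the film and run a DPhPC control. On Monday I'll mix the hexadecane solution first.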